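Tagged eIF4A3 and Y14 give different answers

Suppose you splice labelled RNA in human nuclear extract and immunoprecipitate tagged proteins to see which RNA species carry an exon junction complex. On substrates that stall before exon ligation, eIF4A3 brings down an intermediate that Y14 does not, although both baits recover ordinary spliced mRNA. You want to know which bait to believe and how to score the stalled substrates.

The usual first response is to trust eIF4A3, since it contacts the RNA, and to try rescuing Y14 with gentler washes or UV. Crosslinking changes little, however, and gentle conditions let eIF4A3 recover stalled RNA that has no deposition site, probably through spliceosomal proteins.

The remedy is 1% Empigen BB. It eliminates the site-independent signal and leaves the deposited eIF4A3–MAGOH–Y14 core on the RNA. Even Y14, which is attached through eIF4A3, continues to pull down spliced mRNA and intermediates that have the site.

1. Put the bait in at the start of splicing, for example by supplementing nuclear extract with extract from human cells expressing the FLAG-tagged protein. Incubate for two hours. Neither bait recovers spliced mRNA when added afterwards on ice.

2. Set up a tag-only reaction. Also prepare a stalled substrate with a 15-nucleotide first exon, which cannot accommodate a complex 20–24 nucleotides upstream of the junction. Keep this control whenever you change pre-mRNA.

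3. Make a base buffer of 20 mM HEPES-KOH pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% sodium deoxycholate.

4. Without irradiating, immunoprecipitate in this buffer with 1% Empigen, and keep the detergent in every wash.

5. Empigen may remove some deposited complexes. When yield is important, process half the reaction in base buffer. Do so as well for mutants, baits such as BTZ or UPF3b, and complexes formed in cells, before interpreting an absent band.

6. Resolve the whole pulldown beside 12% of its input. Recovery equals (pulldown − tag-only background) ÷ input signal × 0.12. Use this in place of band intensity, because stalling mutations can also lower first-step splicing.

7. Confirm that the short exon appears only with eIF4A3 in base buffer.

Score a stalled substrate as stably loaded when its recovery persists in Empigen and the short-exon control sits at background.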